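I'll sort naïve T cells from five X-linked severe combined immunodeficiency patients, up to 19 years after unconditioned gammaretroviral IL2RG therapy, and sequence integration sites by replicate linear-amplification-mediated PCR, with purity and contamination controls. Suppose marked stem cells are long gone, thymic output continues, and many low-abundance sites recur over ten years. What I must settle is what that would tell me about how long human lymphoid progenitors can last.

The tag is a gammaretroviral vector, whose enhancer can activate neighbours such as LMO2, so could it be causing the longevity? That would predict expanding, dominant clones concentrated near growth genes. Here, many different clones persist at low abundance, and it is implausible that each acquired an insertion conferring longevity without expansion. Insertional activation is therefore unlikely to explain the overall pattern.

With marked stem cells gone and the thymus still exporting corrected cells, something downstream must be supplying it. The recurring sites support human lymphoid progenitor clones sustaining T-cell production for at least ten years, and up to about nineteen since infusion, in this setting of little competition from uncorrected cells.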